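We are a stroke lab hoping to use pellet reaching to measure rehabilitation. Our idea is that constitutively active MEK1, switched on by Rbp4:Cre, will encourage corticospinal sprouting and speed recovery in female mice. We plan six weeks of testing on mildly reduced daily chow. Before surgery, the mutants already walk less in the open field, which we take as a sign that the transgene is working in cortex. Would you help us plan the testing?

Six weeks of rationing could cost you animals regardless of stroke. This cross also expresses active MEK1 in liver, causing enlargement, and tolerates even gentle restriction poorly, sometimes fatally.

Give all groups unlimited chow except for a 2-4 hour withdrawal preceding that day's single 5-minute test. Suitability for females, prolonged training and stroke is unestablished, so pilot two hours first. Monitor condition daily, and halt withdrawal and seek veterinary care for illness.

Their reduced walking may be systemic and cannot confirm cortical action. Delivering Cre-dependent MEK1 virally into cortex would avoid the liver confound.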